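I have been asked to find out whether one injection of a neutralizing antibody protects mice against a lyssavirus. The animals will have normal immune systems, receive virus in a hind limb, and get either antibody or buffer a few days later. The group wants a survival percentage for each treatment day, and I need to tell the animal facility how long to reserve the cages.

Most people would count survivors once the buffer group has died. With some lyssaviruses, though, a single dose can merely postpone death, even in immunocompetent mice that look well and have clear early brain scans. I could end up recording those animals as cured.

Some regimens do protect for good, and labs get different results, so I have to test ours. I will record weight and clinical signs for each dosing group until about day 100, then compare final survival with survival at the last control death. I am reserving the cages for fifteen weeks.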